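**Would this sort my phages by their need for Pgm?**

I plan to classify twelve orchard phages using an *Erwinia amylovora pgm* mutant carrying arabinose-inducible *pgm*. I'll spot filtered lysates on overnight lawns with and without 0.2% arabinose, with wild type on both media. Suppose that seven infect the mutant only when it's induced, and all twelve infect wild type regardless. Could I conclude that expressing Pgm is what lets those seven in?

**Best answer**

Your negative condition leaves out an entire reagent, when you want to remove just one of its actions. Anything else that reagent does will be counted as the action you had in mind. Protease researchers see this with certain fluorescent probes, which light up serum albumin even when built without their reactive group. A lane with no probe is blank, so it can't show how much signal is unrelated to proteases.

Your arabinose is both an inducer and a sugar offered to a sugar-metabolism mutant. Some of your seven might infect without any Pgm, and you'd wrongly list them as needing it under those conditions. The wild type can't help, since it has no defect to suppress.

This mutant does regain susceptibility to some phages from arabinose alone. The evidence is qualitative and the mechanism unknown, but it happens despite no apparent metabolic detour and no rise in measured exopolysaccharide. Add empty-vector mutant lawns on both media, and run dilutions of all twelve, because even phages sharing a receptor polymer can differ. Attribute infection to Pgm where the construct plates better than empty vector on arabinose. Where they plate equally well, retest using a non-sugar inducer.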